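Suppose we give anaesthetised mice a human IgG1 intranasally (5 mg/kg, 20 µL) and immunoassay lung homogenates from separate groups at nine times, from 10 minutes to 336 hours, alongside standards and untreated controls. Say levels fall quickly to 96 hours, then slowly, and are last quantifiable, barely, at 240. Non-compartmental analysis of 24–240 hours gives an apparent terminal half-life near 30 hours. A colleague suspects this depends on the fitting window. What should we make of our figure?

Let's sketch log concentration against time. Terminal half-life analysis grew up around plasma drug curves, and it relies on the fitted points lying on one straight tail after distribution is complete. Our lung curve bends at about 96 hours, inside the window. A homogenate also pools antibody in airways, tissue and residual blood, and these pools empty at different rates.

How much could that matter? A 30-hour half-life over 216 hours implies about seven halvings. If, for illustration, four occur between 24 and 96 hours, the early half-life is 18 hours and the later one roughly 45. A visible bend can easily mean a difference of that size.

Then we have the barely quantifiable 240-hour point. A 20% assay error there would shift the full fit by only a few percent, so it is the smaller worry, although it matters more in a short late fit. Dropping that point would probably shorten our estimate by giving the fast phase more weight.

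So our colleague is right. Thirty hours is a blend of two phases and probably understates the terminal half-life. We should label it an apparent 24–240-hour value, fit the early and late phases separately, and show results with and without the last point. Pinning down the tail needs more late samples and a more sensitive assay.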